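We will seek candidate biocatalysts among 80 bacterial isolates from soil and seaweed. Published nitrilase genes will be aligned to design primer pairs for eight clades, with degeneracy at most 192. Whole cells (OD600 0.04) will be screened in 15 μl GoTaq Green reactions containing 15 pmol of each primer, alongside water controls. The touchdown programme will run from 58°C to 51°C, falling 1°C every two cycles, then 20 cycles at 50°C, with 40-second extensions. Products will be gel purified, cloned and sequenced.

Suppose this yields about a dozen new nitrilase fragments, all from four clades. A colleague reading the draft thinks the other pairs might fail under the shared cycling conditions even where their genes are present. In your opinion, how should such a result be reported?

I start with whether these conditions would disable whole primer pairs. Fifteen picomoles in 15 μl is 1 μM, so even at 192-fold degeneracy each variant is present at about 5 nM, and near matches will also prime as the temperature falls. Sixteen touchdown cycles followed by twenty at 50°C make a permissive programme, and 40 seconds lets Taq copy roughly 700 bases, enough for a typical internal fragment. A particular pair could still fail, especially on divergent genes, and water controls would not reveal that. However, I see no reason to expect the cycling to defeat four pairs, and 80 cultured isolates could easily lack several clades. Even complete failure of those pairs would cost candidates without undermining the ones found.

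Next I wonder what else the materials do. Whole cells bring medium, salt and polysaccharide along with their DNA, but little at OD600 0.04, which still supplies roughly tens of thousands of cells per microlitre. Tough-walled isolates may lyse poorly, which again only loses hits. The green buffer's dyes and density agent are compatible with amplification and are removed during gel purification. Taq errors or ultraviolet exposure during band cutting might alter an occasional base, but could not make an unrelated product read as a nitrilase.

I would therefore report the result as a successful discovery screen: about a dozen new putative nitrilase gene fragments, assigned by sequence to four clades, were recovered from 80 isolates. One sentence meets the colleague's point, saying that the other four pairs yielded no nitrilase sequences under the shared conditions and that this does not establish absence of those clades. Validating every pair on known templates would be needed only for claims about distribution. For finding biocatalysts, the next step is to recover the full genes and test their activity.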